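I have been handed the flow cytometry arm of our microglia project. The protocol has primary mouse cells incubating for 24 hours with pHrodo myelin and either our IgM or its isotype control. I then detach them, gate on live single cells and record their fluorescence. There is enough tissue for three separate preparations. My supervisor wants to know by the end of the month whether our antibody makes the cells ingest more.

My habit in flow is to treat the isotype as the baseline, but this isotype spends a day with living cells and could lower their uptake. A fall to 60% of normal would make a useless antibody look about 1.7-fold better. Using a cytometer cannot undo what happened in the well.

So I need vehicle wells, with cells and myelin, on each plate. I will equalize buffers and antibody doses, remove azide, and provide complement through 0.5% non-inactivated serum.

From each sample's mean fluorescence I will subtract that of cells without myelin. Each preparation then gives me antibody/vehicle, isotype/vehicle and antibody/isotype. I will report all three, with intervals from the log ratios, counting preparations as my replicates.

I can say "ingests more" only if the whole antibody/vehicle interval clears 1. I can add "specifically" if antibody/isotype clears it too.

The evidence for suppression is from just one lab, so ours may be harmless. If isotype/vehicle moves, I will borrow a second nonbinding IgM. A two-hour pilot would not settle this, because suppression may only show later.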